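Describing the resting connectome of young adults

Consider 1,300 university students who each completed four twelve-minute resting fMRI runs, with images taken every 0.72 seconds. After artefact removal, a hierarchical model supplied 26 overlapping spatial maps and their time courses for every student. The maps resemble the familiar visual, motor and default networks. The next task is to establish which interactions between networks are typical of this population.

Recognisable maps do not guarantee adequate time courses. A large network houses several temporally distinct processes, and compressing them into one series is thought to introduce spurious, person-specific edges. In stochastic PROFUMO (sPROFUMO), raising the dimensionality to 100–150 supplies overlapping modes for these processes while preserving the parent networks. The resulting matrices are sparser and considerably more similar between subjects.

**Fitting.** Run sPROFUMO at 26, 100 and 150 modes on data smoothed to about 5 mm FWHM.

**Verifying survival.** Tally the non-empty, non-artefactual modes at both levels of the hierarchy. Classic PROFUMO may retain only some 40, however many were requested. Stochastic inference helps, but recovery may also depend on many subjects, matched cortical and subcortical smoothness, and omitting subject-level SVD. An individual map correlating below 0.1 with its group map is probably noise, and one above 0.99 has probably reverted to the prior.

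**Estimating edges.** Match maps one to one across fits. Those paired with the coarse set are primary, the others are secondary, and both enter the matrix. From the time-course correlation matrix C, calculate P = inverse(C + λI), beginning with λ = 0.01. Then r_ij = −P_ij / sqrt(P_ii × P_jj) and z = atanh(r). Consistency is the correlation between subjects' upper triangles.

**Examining the cause.** Weight each dataset by one coarse map, extract five components through subject and group PCA, concatenate, and apply temporal ICA. Most subcomponents should correlate best with modes of the larger fit, though its extra candidates favour it. Repeat with the other coarse time courses regressed out. A swing towards the coarse fit suggests that secondary modes represent shared activity.

**Selecting and validating.** Adopt the dimensionality that best predicts a separate trait under cross-validation. How much agreement comes from the group prior is uncertain, so recalculate edges from time courses regressed without it and verify split-half identification of students.

This behaviour is not established for small samples, slower sampling or more than 150 modes. Spatial ICA and hard parcellations behave differently, subdividing networks as dimensionality grows.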